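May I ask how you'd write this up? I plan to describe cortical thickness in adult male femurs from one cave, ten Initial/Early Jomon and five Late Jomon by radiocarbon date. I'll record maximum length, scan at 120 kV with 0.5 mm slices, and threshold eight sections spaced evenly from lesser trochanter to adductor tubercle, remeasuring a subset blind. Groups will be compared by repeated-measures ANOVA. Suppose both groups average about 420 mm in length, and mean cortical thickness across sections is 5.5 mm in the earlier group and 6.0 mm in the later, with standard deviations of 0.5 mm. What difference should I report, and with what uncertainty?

My first thought is body size, since larger men tend to have thicker cortices. If thickness scaled with length, a 9% difference would need femurs roughly 38 mm longer. Both groups average 420 mm, so stature is not a plausible explanation, and dividing by length would leave the comparison essentially unchanged.

Then I consider the material. CT thresholding was developed for living or fresh bone, and relies on fairly consistent mineral density and a clear boundary with marrow and soft tissue. Cave femurs are dry and may contain sediment, carbonate crust or altered mineral, so a clinical threshold could misplace their edges. Still, dense shaft cortex against air gives excellent contrast, and a wall of 5 to 6 mm is well resolved. To create this difference, both surfaces would have to shift by about 0.25 mm in one group relative to the other. With one cave and one protocol, most error should be shared, so that seems unlikely unless preservation visibly differs. I would use local half-maximum thresholds and exclude encrusted or eroded surfaces, particularly where the cortex thins distally.

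For the uncertainty, the group comparison rests on fifteen individuals, just as the between-subject term of your ANOVA does. Taking 0.5 mm as the standard deviation of individual means, the standard error is 0.5 × √(1/10 + 1/5), or 0.27 mm. With 13 degrees of freedom, the 95% margin is 0.59 mm.

I would write: "Mean femoral cortical thickness was 0.5 mm (about 9%) greater in Late Jomon males (6.0 mm, SD 0.5, n = 5) than in Initial/Early Jomon males (5.5 mm, SD 0.5, n = 10; 95% CI for the difference −0.1 to 1.1 mm; F(1,13) = 3.3, p ≈ 0.09), at similar femoral lengths." That suggests thicker cortex in the later group at this cave, while remaining compatible with no difference.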